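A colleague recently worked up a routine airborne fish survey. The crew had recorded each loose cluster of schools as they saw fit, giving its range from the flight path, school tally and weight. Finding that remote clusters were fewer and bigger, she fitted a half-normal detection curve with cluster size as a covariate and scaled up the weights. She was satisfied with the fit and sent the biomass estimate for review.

Review: A good fit cannot establish that anything was missed. The same pattern appears when crews subdivide close clusters and combine remote ones, and the size covariate does not prevent the resulting overcorrection. Please sum schools and biomass within equally wide distance intervals and graph both, since those sums survive any regrouping. If they hold level, replace the curve with a strip estimate: biomass in the level zone divided by twice its half-width times the distance searched. If they also fall, tighten the strip or refit detection, preferably school by school.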